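A lead acetate strip above a bacterial culture darkens as hydrogen sulfide escapes. Add aminooxyacetate to inhibit a sulfide-making enzyme, and the strip can turn darker still. The drug probably also stops sulfide-consuming enzymes that carry the same cofactor, while other producers keep working.

In a neuron's dendrites, blocking N-type calcium channels can likewise increase calcium entry. These channels normally activate potassium channels that help end each voltage spike. Without them the spike lasts longer, admitting more calcium by other routes.

In the neuron, and probably in the culture too, the intervention reaches a second process that helps set the measurement.

**Exercise**

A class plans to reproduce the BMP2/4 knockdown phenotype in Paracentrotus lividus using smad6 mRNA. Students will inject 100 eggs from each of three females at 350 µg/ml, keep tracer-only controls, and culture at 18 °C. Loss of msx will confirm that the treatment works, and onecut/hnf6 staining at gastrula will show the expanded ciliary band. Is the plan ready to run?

**Solution**

The plan checks that the intended pathway stops, but never asks what else does. Where related pathways govern one outcome, their combined loss can pass for the loss of one.

Smad6 is the blocker here, and Nodal occupies the position of the sulfide consumers or potassium channels. Unlike those, it works in the same direction as the target: Nodal represses band identity ventrally, and BMP dorsally. The class would therefore exaggerate BMP's reach. Staining for msx offers no protection, because Nodal induces BMP2/4, so blocking either removes it.

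The dose needs revising. Above about 220 µg/ml, Smad6 suppresses Nodal targets, probably through related signalling machinery, and onecut/hnf6 spreads throughout the ectoderm. BMP-selective dorsal expansion occurs below about 180. Pilot 120, 160, 200 and 350 µg/ml at a fixed volume, adding in situ hybridization for the Nodal target chordin at swimming blastula. Give the class a dose that, like BMP2/4 knockdown, leaves chordin on and msx off.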